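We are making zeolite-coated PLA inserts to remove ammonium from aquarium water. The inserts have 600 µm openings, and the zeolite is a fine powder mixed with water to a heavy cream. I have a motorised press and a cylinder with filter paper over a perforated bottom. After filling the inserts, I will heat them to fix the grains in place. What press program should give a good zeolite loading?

Start at 100–200 mm/min in displacement control, and hold that rate until you hit a force chosen below the yield load of a spare insert. Then stop. If a practice run overshoots, reduce the stop trigger while keeping the stroke fast.

Your filter lets water leave while the cream is supposed to be entering the openings. At 1–5 mm/min, it probably has time to become a stiff cake outside the insert. You can therefore reach full force with hardly any zeolite inside, although each grain would fit easily.

Leave the surrounding powder on for support, and heat just above the polymer's measured melting peak, for example at 155 °C for 45 minutes if it melts at 150 °C. Cool, sonicate for 30 minutes in water, and dry. Loading is the added mass divided by the finished mass.

This range has only preliminary support, from calcium carbonate. For zeolite, change speed alone until loading stops rising, and slice an insert open to check its core.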